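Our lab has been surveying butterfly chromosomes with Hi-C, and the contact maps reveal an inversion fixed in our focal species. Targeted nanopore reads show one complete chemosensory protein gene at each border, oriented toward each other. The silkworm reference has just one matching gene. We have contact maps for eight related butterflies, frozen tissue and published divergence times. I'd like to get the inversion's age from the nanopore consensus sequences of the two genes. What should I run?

First score all eight relatives' contact maps for the inversion and mark the carriers on the dated tree. Its origin lies on the branch between their common ancestor and their split from the closest noncarrier, unless it persisted as an ancestral polymorphism. That span is your main answer.

Your consensus sequences tell you when the gene was copied. If it duplicated in tandem sometime after the silkworm split, a much later inversion could have moved and reversed one copy. This looks like a duplication made during staggered-break repair, and is too plausible to reject for needing an extra step.

Then sequence the locus in the closest noncarrier and look for the two genes together. Place all copies and their family neighbors in a gene tree. Align your borders with that locus too, looking for the copied intergenic stretches and broken genes that staggered breaks tend to leave.

Last, divide corrected synonymous divergence by twice a butterfly per-lineage neutral rate. Unless the structure and branch dates both support one event, present this as a rough maximum, assuming no gene conversion since the inversion. Evidence on the typical overestimate is thin, so compare with your own branch dates and apply no correction factor.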